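In transfected leaf protoplasts, an overexpressed multi-pass thylakoid protein can look stromal after a night in darkness, although it reaches the thylakoids in light. The customary dark incubation then gives the wrong compartment. This happens with Arabidopsis SCY1-GFP, which is imported in darkness but stalls before thylakoid association. Protein already made can finish the journey in light, though the evidence for that recovery is thin.

Light may supply the proton motive force or ATP needed for insertion. Alternatively, excess tagged protein may overwhelm the targeting machinery in darkness, while the native protein needs no light. Either way, an image shows where a protein has got to, which may not be its destination.

To avoid this stall, incubate the transfected protoplasts in 1 ml of W5 solution for 12 hours under growth chamber lights, during the donor plants' day. This takes that fusion's overlap with chlorophyll from essentially none to nearly complete. No optimal intensity is established. For overnight illumination, a workable arrangement is to raise donor plants on a reversed cycle of 12 hours dark and 12 hours light, which requires a separate growth schedule. Five hours of light after a dark night is a less certain alternative.

Thylakoid targeting routes differ in their energy needs, so the stall shouldn't be assumed for other proteins or at native expression levels. For any untested candidate, split one transfection into light and dark wells at the same temperature, since the extra well costs little. Include a stromal control such as SSU-GFP and an envelope marker such as TIC20-mCherry, because poor overlap with chlorophyll cannot distinguish stroma from envelope. Spectrally unmix GFP from chlorophyll. Overlap indicates association and does not prove insertion.

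For a protein that does stall, darkness is a workable way to score envelope retention versus stromal release in domain swaps. Retest stromal constructs in light, because a chimera can stay stromal even then. Before treating a dark pool as a delivery intermediate, illuminate it for five hours with cycloheximide and see whether it moves.

Dark incubation is adequate for confirming a known soluble stromal protein, for a fusion that visibly enters chloroplasts when import is the only question, and for one that already reaches its known membrane in darkness, as an inner envelope protein can.

If both wells show the same membrane location, keep the usual protocol. If both look stromal despite predicted transmembrane domains, check for cleaved GFP by immunoblot and fractionate before calling the protein stromal. If the fusion moves onto chlorophyll only in light while the stromal control does not, assign its destination from the illuminated cells.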